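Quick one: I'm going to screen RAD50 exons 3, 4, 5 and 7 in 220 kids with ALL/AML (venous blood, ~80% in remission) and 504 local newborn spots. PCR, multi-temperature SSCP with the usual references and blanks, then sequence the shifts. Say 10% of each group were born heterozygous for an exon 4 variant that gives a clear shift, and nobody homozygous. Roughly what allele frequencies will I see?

PCR-SSCP was developed on ordinary genomic DNA, and reading it as an inherited genotype assumes that the sample is diploid, represents the germline and amplifies both alleles about equally. A heterozygote then shows normal and shifted conformers at comparable strength. The question is whether both kinds of sample meet those conditions.

The patients' blood is the more doubtful material, because leukemic blasts can gain mutations or lose alleles, and RAD50 lies at 5q31, a region deleted in some myeloid leukemias. However, about 176 of the 220 children are in remission, so their blood DNA comes overwhelmingly from normal cells. The other 44 would include only four or five carriers. Hiding one would require loss of the variant-bearing chromosome segment and so many blasts that the remaining normal cells gave no visible band. Since 5q loss is uncommon in childhood leukemia, the expected number missed is well below one. Even losing all of them would only lower the frequency from 5% to about 4%. Acquiring this same variant somatically is less likely still.

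Newborn spots yield less DNA and carry inhibitors such as heme, which could cause allele dropout if only a handful of template copies were available. A normal punch supplies hundreds to thousands of copies per reaction, ample for short SSCP amplicons. Poor extracts would mostly show up as failed reactions, which reduce the denominator without favoring either allele.

Both materials are therefore suitable, and the variant allele frequency should be about 5% in each group, with the common allele at 95%. Each heterozygote contributes one variant allele out of two, giving 22 of 440 alleles in the patients and about 50 of 1,008 in the newborns, with an odds ratio close to 1.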